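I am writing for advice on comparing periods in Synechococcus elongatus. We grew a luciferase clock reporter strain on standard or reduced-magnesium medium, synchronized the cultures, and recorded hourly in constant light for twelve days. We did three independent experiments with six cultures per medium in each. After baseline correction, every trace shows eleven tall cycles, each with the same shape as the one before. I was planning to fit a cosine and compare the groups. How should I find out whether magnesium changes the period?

Your cosine fit is suitable. The choice of estimator becomes a worry when a recording has only a few shallow cycles whose shape changes. Peaks, troughs and crossings can then drift differently and support opposite conclusions, so each needs its own analysis. You have eleven strong cycles of constant shape. All those landmarks recur at the same interval, and one estimator will do.

1. Remove isolated spikes and discard the first 12 hours, which may contain a response to handling.

2. Subtract a centered 24-hour moving average from the counts and smooth over three hours. The moving average costs 12 hours at each end, so use hours 24 to 276 for every culture.

3. Fit y = A·exp(−kt)·cos(2πt/τ + φ) to each trace by least squares. Here A is amplitude, k is the damping rate, τ is period and φ is phase. Start τ at 24 hours and k near zero.

4. Overlay each fit on its data to confirm that it converged and stays in step throughout. A small repeating residual only means that the wave is not perfectly sinusoidal.

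5. Take one τ per culture and subtract the mean for standard medium from the mean for reduced magnesium. Cultures are your replicates, so don't count individual cycles as separate observations.

6. Shuffle the medium labels within each experiment 10,000 times, recalculating the difference each time. If b shuffles give an absolute difference at least as large as yours, the two-sided p-value is (b + 1)/10,001. This single planned comparison needs no multiplicity correction.

7. Report the group means, their difference in hours with a 95% confidence interval, and the p-value. Plot the individual periods by experiment.

If the difference is clearly positive, say that reduced magnesium lengthens the period, and if clearly negative, that it shortens it. If the interval includes zero, report how large a change it still allows.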